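# Collagen IV signal after collagenase and trypsin digestion

In detergent-isolated retinal vascular basement membranes, collagen IV remains a leading component by LC-MS/MS peak area after collagenase and trypsin digestion, provided the whole digest is analyzed. Expecting collagenase to reduce it to a minor hit underpredicts its signal. Its chains together give roughly an eighth to a fifth of matrix signal, though not necessarily the largest share.

Purified bacterial collagenase spares non-collagenous domains, which yield searchable tryptic peptides. Intense peptides from collagen IV's NC1 domains are a possible explanation for its high rank. Alternatively, most of its potential signal may be lost, with the remainder ranking high only because the protein is so abundant. Either way, signal share may understate collagen content.

## A workable procedure

1. Suspend washed membranes from two human eyes in 150 µL PBS. Add 50 µL collagenase (Sigma type VII, 1,000 U/mL) and incubate for 24 hours at 37°C.
2. Reduce with 10 mM DTT for 1 hour at 37°C, then alkylate with 50 mM iodoacetamide for 15 minutes at room temperature.
3. Add 1 µL sequencing-grade trypsin and incubate overnight at 37°C. Confirm by centrifugation and microscopy that nothing insoluble remains.
4. Desalt the whole digest and inject 2 µg in triplicate.
5. Search with trypsin specificity. Express each protein's peak area as a share of matrix proteins only, because the cellular contribution varies.

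In these membranes, the collagen IV α1 signal is about twice that of α2, as expected. This ratio is not an established quality check: equal losses leave it unchanged, and other collagen chains can miss their expected ratios in the same digest.

## Other material

The rank, share and ratio shouldn't be assumed in another tissue, especially a collagen-poorer one, or with another quantification method. By default, keep the whole digest, expect to detect collagen IV, and set your own baseline with pilot replicates.

If your conclusion depends on collagen abundance, search one digest twice, first with trypsin specificity and then with relaxed specificity plus hydroxyproline. If the share rises substantially, try the broader search or NC1 peptide standards. If both signals are weak, look for undissolved residue and immunoblot the starting material before calling collagen IV scarce.

## When to expect losses

A tryptic search does miss most collagenase fragments of the triple helix, and discarding the collagenase supernatant discards released collagen IV. A minor hit is also natural in samples containing little basement membrane.

For comparing identically prepared samples with a strong collagen IV signal, keep the simple workflow. For the helix or its modifications, broaden the search, and for absolute content, use standards.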